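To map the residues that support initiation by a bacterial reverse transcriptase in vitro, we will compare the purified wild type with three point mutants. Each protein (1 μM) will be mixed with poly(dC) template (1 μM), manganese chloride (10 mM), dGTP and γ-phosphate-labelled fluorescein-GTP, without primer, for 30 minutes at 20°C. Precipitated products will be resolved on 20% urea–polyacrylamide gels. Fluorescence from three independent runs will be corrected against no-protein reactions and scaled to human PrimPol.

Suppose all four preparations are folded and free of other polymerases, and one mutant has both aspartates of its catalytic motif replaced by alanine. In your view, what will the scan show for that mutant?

Consider what the mutant protein encounters on mixing. Being folded, it can probably still bind poly(dC), and GTP and dGTP can still visit the template. Joining them, however, requires two metal ions positioned to activate the 3′ hydroxyl of the first nucleotide and stabilise the triphosphate of the second. Replacing both motif aspartates dismantles that metal site. Over the 30 minutes, substrates therefore bind and leave essentially unchanged. In the wild type, the initiating GTP keeps its labelled γ-phosphate as the chain grows, giving fluorescent products.

One concern is that abundant enzyme, 10 mM manganese and a homopolymer are permissive enough to make almost any polymerase appear to prime. That could limit claims about the wild type's role in cells, but these conditions still require a working catalytic centre. Manganese can sometimes partly rescue a weakened metal site, yet the remaining aspartate is very unlikely to position both ions alone. Such substitutions generally cost several orders of magnitude in activity, far more than these conditions should recover. No other polymerase is present, and uncatalysed joining of triphosphates is negligible in half an hour at 20°C.

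A second concern arises during precipitation, when some unreacted fluorescein-GTP may come down with manganese or protein. Once denatured and loaded, it is still a single nucleotide and runs at the free-label position, also seen in the no-protein lane. It could add noise near the shortest products, but it cannot form a ladder.

The double-alanine lane should therefore resemble the no-protein control, with perhaps some residual free label but no dinucleotide or longer products above background. Its corrected signal should be approximately zero relative to PrimPol, consistent with initiation using the same catalytic site as ordinary extension.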